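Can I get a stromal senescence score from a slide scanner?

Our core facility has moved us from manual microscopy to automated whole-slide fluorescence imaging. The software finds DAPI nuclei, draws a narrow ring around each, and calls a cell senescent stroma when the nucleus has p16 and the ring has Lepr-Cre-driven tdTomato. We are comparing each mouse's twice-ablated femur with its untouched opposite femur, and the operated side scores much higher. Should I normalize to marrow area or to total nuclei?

Neither denominator helps until the classifier can recognize fat cells. Repeated ablation drives Lepr-lineage stroma into adipocytes, which remain Tomato-positive and may account for most of the p16. Your ring captures their thin cytoplasm and labels them stroma, so a fattier femur scores higher even if its stromal cells are unchanged.

Add perilipin and LepR antibody channels, splitting the panel across neighboring sections if necessary. Retrain the software to divide Tomato cells into adipocytes, LepR-positive cells without perilipin, and the remainder. A flat scan often cannot tell whether a nucleus belongs to an adipocyte or merely touches it, so check the calls against confocal z-stacks. Validating by qPCR on sorted cells would fail, because few mature adipocytes survive that preparation.

For each femur and class, export cells per marrow area, the fraction that is p16-positive, and the contribution to all positive Tomato cells. Compare paired legs. Only an increased fraction within the stromal class supports your interpretation, and it still does not prove functional senescence. Adipocyte predominance has not been widely tested, so verify it on these slides.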